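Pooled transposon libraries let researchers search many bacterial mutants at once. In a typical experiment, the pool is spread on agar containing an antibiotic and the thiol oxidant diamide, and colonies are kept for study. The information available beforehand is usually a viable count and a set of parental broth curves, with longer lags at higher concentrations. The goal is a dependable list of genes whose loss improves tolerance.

Diamide is used up as it oxidises thiols, so the concentration added need not be the concentration at which cells eventually grow. A broth population can lower it collectively. A solitary cell on agar has little effect on a reservoir that keeps diffusing towards it. This is the likely reason colonies fail at doses that only delay broth growth, although pretreatment and antibiotic may also matter. The procedure follows from that difference.

First, agar needs its own scale. For heat-shocked Bacillus subtilis, think of about 200 µM on plates against 2 mM in broth. The window is narrow, with satellites likely at half the plate dose and no colonies at twice it. A pilot therefore needs close spacing, such as 0, 50, 100, 200, 300 and 400 µM.

Second, the pilot predicts only the conditions it reproduces. Match strain, medium, pretreatment, antibiotic and inoculum, and use fresh plates because diamide decays with heat and light. Adopt the dose giving distinct colonies and no satellites at 40 hours. If growth occurs only without diamide, reduce the dose, since prolonged incubation risks spontaneous mutants.

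Third, only viable, antibiotic-resistant cells are really tested. Their number is antibiotic-only CFU/mL × mL per plate × plate count, which is a ceiling on independent insertions because some are siblings. Forecast candidates from the pilot, then collect them at 16, 24 and 40 hours onto antibiotic agar lacking diamide.

Fourth, selection so near the parent's limit lets many ordinary cells through, so every candidate needs another measurement. Inoculate 200 µL of LB containing the broth dose with 10 µL of overnight culture, keeping densities even, and time the rise to OD600 0.5 over 30 hours. With at least three parental wells per plate, retain candidates whose time is below the parental mean minus one standard deviation. Rank by the mutant-to-parent time ratio.

Finally, a tolerant isolate does not prove that its insertion is responsible. Map it and test a clean deletion at several doses. Success establishes tolerance to diamide alone.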